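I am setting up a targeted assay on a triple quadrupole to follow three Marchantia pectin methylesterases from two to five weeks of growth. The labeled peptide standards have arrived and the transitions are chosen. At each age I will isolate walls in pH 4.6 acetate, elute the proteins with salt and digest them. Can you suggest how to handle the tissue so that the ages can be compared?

The natural first move is to add dithiothreitol (DTT) and rely on cleanup later. However, older thalli can blacken in acid despite DTT and ordinary phenolic levels, and gel filtration leaves the color behind in the sample. Oxidized phenolics can bind your targets, a loss that peptide standards cannot correct. At every age, homogenize in buffer already containing fresh 10 mM tris(2-carboxyethyl)phosphine, which remains effective in acid, plus 20 mM DTT and 1% polyvinylpolypyrrolidone, readjusted to pH 4.6. Better recovery is unproven, so first check color and peptide reproducibility in five-week tissue.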